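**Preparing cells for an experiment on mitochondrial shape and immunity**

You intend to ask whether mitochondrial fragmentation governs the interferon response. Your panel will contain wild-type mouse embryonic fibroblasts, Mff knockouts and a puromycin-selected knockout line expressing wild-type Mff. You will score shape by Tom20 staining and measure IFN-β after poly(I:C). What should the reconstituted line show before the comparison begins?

The usual practice is to accept an Mff band and fragmented mitochondria, but neither demonstrates antiviral function. In these fibroblasts, stable wild-type Mff can be expressed yet fail to restore cytokines, because heavy phosphorylation at the AMPK site S146 (isoform 8 numbering) blocks that function. Shape also misleads: stable S146D drives fission without cytokine rescue, whereas S146A rescues with no obvious fission.

**Test.** Transfect reconstituted, empty-vector knockout and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C). Measure IFN-β mRNA at 8 h relative to unstimulated wells. A working line rises clearly above the knockout, toward wild type.

**Diagnosis.** If yours does not, blot for phosphorylated and total Mff. The blot helps explain failure but cannot approve a line, since partly phosphorylated Mff still works.

**Fix.** Use transient wild-type Mff without selection, or stable S146A, and repeat the stimulation.

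For this experiment, keep the selected line if it passes. Otherwise choose transient wild-type Mff, since S146A would leave the shape defect largely uncorrected, and score shape and interferon as separate outcomes.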